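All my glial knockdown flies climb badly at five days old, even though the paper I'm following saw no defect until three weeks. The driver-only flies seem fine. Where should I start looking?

Start with the hairpin-only control, since healthy driver-only flies don't rule out a problem with the UAS stock. Cross it to your driver's background strain and test the progeny alongside the knockdowns. If they also climb badly, suspect background or leaky expression, and backcross for five or six generations or change hairpins.

If they climb normally, my best bet is that your knockdown is stronger or starts earlier than the paper's. Compare rearing temperature, the exact driver and hairpin, and whether either of you used UAS-Dicer-2 or Gal80ts. Then test flies at one or two days old. A defect already present, especially with poor eclosion or unexpanded wings, points to development. To bypass that, add tub-Gal80ts, raise the flies at 18°C and shift them to 29°C a few days after eclosion, treating controls identically.

An off-target effect comes next, so try a second, non-overlapping hairpin. If yours is a VDRC KK line, check for the 40D insertion, which can cause Gal4-dependent phenotypes through tiptop.

For the next run, test about ten flies per vial and at least five vials per genotype weekly, with sexes separate and a full day's recovery from CO2. If two hairpins give an early defect with adult-only knockdown and clean controls, believe it. Your assay may simply be more demanding than theirs.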